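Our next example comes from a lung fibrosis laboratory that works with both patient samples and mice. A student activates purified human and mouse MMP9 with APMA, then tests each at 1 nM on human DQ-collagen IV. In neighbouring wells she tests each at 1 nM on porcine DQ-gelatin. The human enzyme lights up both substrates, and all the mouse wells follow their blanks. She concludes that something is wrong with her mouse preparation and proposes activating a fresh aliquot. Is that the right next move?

It is. There is a circumstance in which a flat mouse trace misleads you: at 1 nM, active mouse MMP9 appears, on limited evidence, not to digest human collagen IV detectably. You recognise that case because the same preparation still cuts gelatin. Now look at her gelatin wells. They are flat too, although the human enzyme shows that the substrate and reader work. The collagen pairing cannot explain that, so her ordinary diagnosis stands.

She should check her dilution and activate a fresh aliquot with APMA overnight at 37°C, in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35. The next morning, she should read 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for half an hour, beside a blank and a 0.25 nM human control.

If the mouse slope now clearly exceeds the blank slope, she has working enzyme and can compare the two on gelatin. If it stays flat while the human control rises, she should replace the stock.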